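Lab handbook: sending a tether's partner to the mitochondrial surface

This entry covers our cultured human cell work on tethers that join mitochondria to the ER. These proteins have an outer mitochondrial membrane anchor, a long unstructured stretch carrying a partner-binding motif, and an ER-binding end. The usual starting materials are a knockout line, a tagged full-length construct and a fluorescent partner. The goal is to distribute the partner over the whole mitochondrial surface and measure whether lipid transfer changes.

1. Pilot several grafts of the binding motif onto a well-behaved outer membrane protein, facing the cytosol. Merely deleting the ER-binding end frees the long linker. In yeast Ist2, losing the far anchor can cause mislocalization and apparent aggregation, so a defect may reflect lost protein. Grafting is an untested alternative.

2. Try spacers of roughly 25 to 40 residues, because a motif close to the membrane may recruit poorly.

3. Build the plain deletion and a version with a substitute ER anchor as comparisons. Rescue by the substitute suggests that both ends need attachment, although it restores tethering and cannot relocate the partner.

4. Image everything beside the full-length protein and a mitochondrial marker in knockout cells, since endogenous tether could mask defects. Results differ among labs, so check whether your deletion actually misbehaves.

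5. Redesign constructs that repeatedly give faint signal or stray puncta. Selecting dim cells is not a dependable cure.

6. Verify recruitment against a motif mutant, then measure lipid transfer independently. Correct targeting guarantees neither.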